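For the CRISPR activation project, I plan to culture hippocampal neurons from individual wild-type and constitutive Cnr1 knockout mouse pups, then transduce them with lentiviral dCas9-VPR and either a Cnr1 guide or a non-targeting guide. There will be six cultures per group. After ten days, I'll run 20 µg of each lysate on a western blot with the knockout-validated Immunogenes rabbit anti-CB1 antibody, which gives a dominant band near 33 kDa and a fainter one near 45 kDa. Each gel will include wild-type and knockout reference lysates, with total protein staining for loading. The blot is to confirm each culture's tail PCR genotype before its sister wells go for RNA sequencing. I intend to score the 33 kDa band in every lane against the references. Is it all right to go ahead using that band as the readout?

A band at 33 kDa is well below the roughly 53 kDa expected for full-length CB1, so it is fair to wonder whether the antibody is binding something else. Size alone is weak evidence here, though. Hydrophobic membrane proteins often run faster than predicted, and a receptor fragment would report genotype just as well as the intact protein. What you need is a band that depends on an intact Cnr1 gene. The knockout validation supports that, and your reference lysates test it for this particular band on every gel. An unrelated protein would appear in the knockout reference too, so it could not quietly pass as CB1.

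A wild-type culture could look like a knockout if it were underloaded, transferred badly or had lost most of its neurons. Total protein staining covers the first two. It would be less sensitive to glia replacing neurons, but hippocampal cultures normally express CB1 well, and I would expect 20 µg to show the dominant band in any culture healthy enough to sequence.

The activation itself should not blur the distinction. Wild-type cells already make the 33 kDa species, so they will score as positive whether or not the guide adds to it. In knockout cells, driving the promoter harder cannot bring back deleted coding sequence. Any unexpected band from the lentiviral system would appear in the knockout cultures given the non-targeting guide, where it would conflict with the tail PCR.

Would I trust the same band to tell me how well the activation worked? That is a different matter, because disappearing in a knockout does not show that a band tracks increased expression. Measuring only the strongest one could then hide a real response. Findings for CB1 are mixed, so for that purpose you would need to check how each band behaves. Your blot only has to separate wild type from knockout, and presence or absence does that.

Go ahead and score the 33 kDa band against the references in every lane. The controls you have planned are enough to confirm the genotypes before sequencing.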